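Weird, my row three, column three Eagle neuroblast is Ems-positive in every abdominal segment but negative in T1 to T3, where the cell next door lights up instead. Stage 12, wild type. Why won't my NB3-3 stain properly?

Your stain is probably fine, and the Ems-positive cell next door is very likely the real thoracic NB3-3. At stage 12, T1 to T3 have an extra Eagle neuroblast, provisionally called NB3-4, in row three, column three, with NB3-3 one place further lateral. The abdomen lacks it, so counting rows and columns puts you one cell out in exactly those three segments.

Check first that the neighbour is lateral and also Eagle-positive, using single optical sections with Deadpan, since a projection can merge stacked nuclei. Then add Msh (Drop), because Eagle, Engrailed and Runt can't tell the pair apart. That should separate these possibilities, likeliest first:

1. You picked NB3-4. It has Msh and Eyeless, both of which NB3-3 lacks. If the neighbour has Eagle, Ems and Deadpan but no Msh, call it NB3-3. NB2-4 is also Msh-positive but lies anterolateral to NB3-3, and Engrailed marks the posterior pair, NB6-4 and NB7-3. The name NB3-4 varies between maps, so record the markers too.

2. The neighbour is a different Ems neuroblast. NB3-5 and NB4-4 also express Ems, so suspect one of them if it lacks Eagle. Search the full depth of the hemisegment for a double-positive cell, which may have moved or be lying beneath another.

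3. Ems really is weaker or differently timed in thoracic NB3-3. Consider this only if you find no double-positive neuroblast. Compare late stage 11 through stage 13 at identical settings, with the abdomen as your internal positive control.

If it's still ambiguous, let the progeny decide. NB3-3 makes the Even-skipped-positive lateral (EL) neurons, so stain for Eve and Ems in eagle-GAL4 driving membrane GFP, and see which neuroblast is attached to the EL cluster at stages 13 to 14. Expect a smaller cluster in the thorax than in the abdomen. Sparse flip-out clones will resolve it if the lineages overlap.

Leave the antibody conditions alone, and recheck any thoracic measurements you've already assigned to NB3-3 by position alone, as they probably belong to NB3-4.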